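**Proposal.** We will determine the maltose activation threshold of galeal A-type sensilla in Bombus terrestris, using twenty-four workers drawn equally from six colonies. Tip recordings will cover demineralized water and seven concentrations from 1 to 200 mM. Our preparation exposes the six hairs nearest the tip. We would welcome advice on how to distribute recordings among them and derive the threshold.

**Review.** Colony bias is the usual objection, but drawing equally on six colonies answers it. My concern is that detection will be defined against a vehicle that may be a stimulus in its own right. Whatever such a vehicle contributes gets deducted from the treatment. Materials testers see this when uncoated steel depletes a virus so well that an effective coating earns no credit.

Here the active vehicle is water, particularly on hairs 4–6, which respond to it more than hairs 1–3. Nonstimulating sugars abolish that response above roughly 10 mM. Should maltose do likewise, its first spikes would merely replace water spikes, and the reported threshold could be too high.

Please don't sample all six and hope to adjust later. Sorting does not separate water spikes from the main sugar neuron's, and a background that declines with concentration escapes both blank subtraction and an additive position term. Specify hairs 1–3 in every bee, confirmed beforehand with water alone. Allow at least three minutes between contacts, and count from 0.1 to 1.1 seconds after the contact artifact. Model concentration as a factor, with hairs nested in bees, and give both the lowest concentration significantly above water after multiplicity correction and the next one down.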